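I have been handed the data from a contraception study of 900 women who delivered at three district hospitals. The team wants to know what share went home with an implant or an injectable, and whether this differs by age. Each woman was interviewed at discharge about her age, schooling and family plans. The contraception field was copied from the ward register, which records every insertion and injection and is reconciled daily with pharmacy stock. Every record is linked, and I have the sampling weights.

The outcome comes from the ward register, so no woman had to mention her method for it to be counted.

I would worry if these were answers to an open question about avoiding pregnancy. Women can leave out even implants and injectables, and naming each method can double reports of those two in some places. The modern use recovered can rival the traditional use recovered when every method counts, and tends to exceed it when only the most effective one counts. Findings on this are mixed, so with interview answers I would check by recording responses before and after prompts in a local pilot.

Here, though, each procedure was logged and checked against stock. Prompts have nothing to recover for this outcome, and I have no reason to adjust it upward.

I will do the ordinary analysis. I will divide the summed weights of women who received either method by the summed weights of all women, repeat this within age groups, and give confidence intervals that reflect the sampling design. I will label the result as uptake by discharge.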